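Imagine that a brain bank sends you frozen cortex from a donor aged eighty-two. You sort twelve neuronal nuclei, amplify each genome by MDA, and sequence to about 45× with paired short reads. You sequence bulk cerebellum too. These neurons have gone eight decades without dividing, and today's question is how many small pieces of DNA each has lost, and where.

Amplification makes chimeras that resemble deletions, so we examine reads spanning both a breakpoint and an inherited heterozygous SNP. If the deletion is real, how many reference reads should its haplotype show? You want to say zero. But aligners mismap and mis-clip, and that answer costs you about 30% of real deletions.

Begin by repairing the labels. Build a consensus of the clipped sequence at each breakpoint. A read supports the deletion if it matches at over 70% identity and is either clipped within 3 bp or unclipped but mismatching the reference. Flanking pairs count too, when their inserts exceed the mean by over three standard deviations.

Now comes the rule to remember. Require two supporting reads, and call the better-supported allele the deletion haplotype. At every linked SNP, forgive one non-supporting read there, but never two. On the other haplotype, a single supporting read disqualifies the candidate.

Next, reject anything with over 40% inverted supporting pairs, or internal heterozygous SNPs averaging over 10% minor allele fraction. Remove deletions seen in the cerebellum, and sites where its coverage tells you nothing.

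Forgiveness lets artifacts in, so each neuron needs its own threshold. Divide the number of candidates with c supporting reads by the number of positions with c phaseable reads. Call that T(c). Fit it as a floor of real events, k1, plus errors, E(c) = k2·exp(−k3(c−2)), with no negative parameters. Keep calls from the smallest threshold where ΣE/ΣT, summed upward, falls below 0.1. If the fit fails or nothing decays, exclude the neuron. For burden, scale k1 to the genome, because you can phase only about a quarter of it.

Finally, check yourselves. Compare recovery of phaseable germline heterozygous deletions with zero and one violation. Precision needs unamplified DNA from a related clone, which means cultured cells, since resequencing the MDA product repeats early chimeras. And the evidence mostly concerns deletions under 100 bp, so treat kilobase calls as provisional and look inside them for lost depth and heterozygosity.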